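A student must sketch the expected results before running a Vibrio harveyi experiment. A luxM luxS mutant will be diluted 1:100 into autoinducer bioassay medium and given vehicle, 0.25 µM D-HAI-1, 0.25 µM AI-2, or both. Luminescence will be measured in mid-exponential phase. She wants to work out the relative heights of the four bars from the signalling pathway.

Use a logarithmic axis, with AI-2 at 100, the mixture near 200, HAI-1 near 0.1, and vehicle also near the floor.

To see why, write the phosphorylation of the shared relay as K = K(LuxN) + K(LuxQ) + K(CqsS). Light requires K to fall enough for LuxR to accumulate, so signals do not each contribute a fixed share of brightness. HAI-1 only partly reduces the first term. The second stays high without AI-2, and the third stays high while endogenous CAI-1 is scarce. These cells resemble a luxS cqsA mutant, which makes only HAI-1 and is dark. Once AI-2 lowers K, the further reduction from HAI-1 becomes visible.

Calculate R = (light − blank)/optical density, and call the mixture synergistic if R(both) > R(HAI-1) + R(AI-2) − R(vehicle).

The sum explains the pattern, but the heights are empirical and laboratories disagree, so check them with early and overnight readings. By morning, accumulated CAI-1 may lower the third term and make the HAI-1 wells bright.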